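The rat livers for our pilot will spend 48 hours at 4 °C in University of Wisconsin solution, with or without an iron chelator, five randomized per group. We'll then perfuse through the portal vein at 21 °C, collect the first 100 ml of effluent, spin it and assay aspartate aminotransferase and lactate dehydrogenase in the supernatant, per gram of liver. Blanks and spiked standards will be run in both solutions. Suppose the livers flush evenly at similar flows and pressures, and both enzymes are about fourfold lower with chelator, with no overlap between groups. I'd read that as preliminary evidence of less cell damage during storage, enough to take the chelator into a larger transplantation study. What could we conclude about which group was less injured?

Effluent enzyme activity depends on how much leaks from cells, how much is washed out and how much remains detectable. A fourfold difference indicates less leakage only if the other two cannot reasonably explain it.

A rat liver of roughly 10 g holds about 2 to 3 ml of vascular and interstitial fluid, so 100 ml represents some thirty or more exchanges. With even flushing at similar flows and pressures, most accumulated enzyme should be recovered in both groups. Earlier loss into the storage bath is also an inadequate explanation. Proteins this large diffuse only a millimetre or two through cold tissue in 48 hours, and treated livers would have to lose three quarters of their released enzyme relative to controls.

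Assay interference is covered by the blanks and spiked standards in both solutions. Slow inactivation during storage would have to affect two different enzymes about equally. Neither requires iron, and suppressing iron-driven oxidation should, if anything, preserve activity and make the treated livers look worse.

Some injury could arise during the flush itself. At an assumed 10 to 30 ml per minute, however, collection lasts only three to ten minutes, against 48 hours of storage. The sample should therefore mainly reflect storage damage, and any protection during those first minutes of rewarming would favour the same group.

Chance is also unlikely. Complete separation of two randomized groups of five has a two-sided probability of 2 in 252, or about 0.008, although the two enzymes are not independent confirmations.

The result would support the conclusion that the chelator-treated livers had less cell membrane damage at the end of storage and initial washout. Whether that improves graft function remains for transplantation to establish, and taking the chelator into the larger study as planned would be justified.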